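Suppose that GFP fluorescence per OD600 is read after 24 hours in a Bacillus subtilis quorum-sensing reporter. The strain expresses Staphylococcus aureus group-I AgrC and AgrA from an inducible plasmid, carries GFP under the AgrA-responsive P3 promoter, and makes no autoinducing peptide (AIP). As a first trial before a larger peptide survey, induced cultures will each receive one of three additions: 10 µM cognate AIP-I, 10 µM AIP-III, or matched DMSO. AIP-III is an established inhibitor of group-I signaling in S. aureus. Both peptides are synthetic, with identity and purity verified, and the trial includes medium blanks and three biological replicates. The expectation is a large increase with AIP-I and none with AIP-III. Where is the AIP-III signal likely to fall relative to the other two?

The strain makes no AIP, so the DMSO culture reports basal P3 activity plus cellular autofluorescence. Solvent and inducer are shared by all three conditions, blanks remove medium fluorescence, and dividing by OD600 handles modest growth differences. Verified identity and purity make a peptide mix-up unlikely. AIP-I acts at nanomolar concentrations, so 10 µM should saturate the receptor.

AIP-III is added alone and has no agonist to displace. Its signal therefore depends on what its own binding does to AgrC-I. A neutral antagonist would match DMSO, an inverse agonist would lower any receptor-driven baseline, and a weak partial agonist would raise it. All three would inhibit signaling by AIP-I in S. aureus, so established inhibition does not distinguish among them. AIP-III shares the thiolactone ring and hydrophobic C-terminal residues of AIP-I, making some residual activation plausible.

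The next issue is whether this reporter would magnify such activity. The inducible plasmid supplies AgrC and AgrA, but it also uncouples their abundance from native feedback and may raise it considerably. With abundant receptor, slight activation per molecule can generate enough phosphorylated AgrA to drive P3. The 10 µM dose should occupy nearly all of that receptor, and the foreign membrane may shift its balance between inactive and active states. Finally, 24 hours allows stable GFP to accumulate from weak transcription while the AIP-I response may reach a ceiling. These features could turn activity that is negligible in S. aureus into a substantial signal, although a truly neutral ligand would remain at baseline.

On balance, AIP-III is expected to fall above DMSO and below AIP-I, possibly approaching AIP-I if the reporter saturates. The trial should proceed with AIP-III treated as a test peptide that may activate this strain, leaving DMSO as the only negative control.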